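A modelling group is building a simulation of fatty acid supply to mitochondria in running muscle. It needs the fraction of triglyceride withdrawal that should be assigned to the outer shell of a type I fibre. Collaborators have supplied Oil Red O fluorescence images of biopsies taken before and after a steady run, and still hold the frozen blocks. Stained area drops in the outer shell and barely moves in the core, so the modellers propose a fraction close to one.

Begin with what the fraction requires. If A is a region's area and ΔC is its fall in lipid content, the peripheral share of net loss is

f = Ap × ΔCp / (Ap × ΔCp + Ac × ΔCc),

where p denotes the periphery and c the centre. Whenever central loss goes undetected, f approaches one, whatever really happened.

Now consider how an image produces C. Pixels count when they exceed a threshold, so measured content equals true droplet content, minus missed droplets, plus other stained material. Oil Red O has a high background and can miss half the droplets or more. A hidden droplet can be consumed without changing the image. The dye may also stain membrane lipids, inflating the apparent store at the edge.

These errors need not be equal across regions, so they do not cancel in f. Every section shares them, so averaging more runners does not remove them either. The inputs must therefore be measured another way.

1. Mount paired cryosections together, fix them, and label laminin and fibre type. Stain with BODIPY 493/503 for 20 minutes in darkness.
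2. Excite at 488 nm, record the emission window and image within about a day, before droplet counts decline.
3. In at least 13 type I fibres per biopsy, separate the centre from a 2 µm band, then repeat with 5 µm.
4. Apply uniform thresholds to obtain C = 100 × stained area / region area. Record droplet density and size.
5. Check that changes exceed the serial-section coefficient of variation, 100 × SD / mean, and test the region-by-time interaction.
6. Calculate f, resampling runners to obtain its uncertainty.

If both regions lose the same percentage, f simply equals the periphery's starting share of lipid, which may be well below half.

The evidence favouring BODIPY is limited, and the dye may have biases of its own. Run the simulation across a range of f, and check with electron microscopy if its predictions depend strongly on that value.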